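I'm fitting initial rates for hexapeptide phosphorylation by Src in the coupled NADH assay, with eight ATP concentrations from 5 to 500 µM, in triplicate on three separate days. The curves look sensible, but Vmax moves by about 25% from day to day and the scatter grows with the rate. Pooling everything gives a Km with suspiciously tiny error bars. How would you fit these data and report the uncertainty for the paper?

I'd fit each day separately to the Michaelis-Menten equation by weighted nonlinear regression and report the uncertainty across the three days. The pooled fit treats 72 points as independent, although each day's points share enzyme and ATP dilutions, which probably explains the tiny error bars.

1. Subtract the matching no-peptide rate at each ATP concentration, since ATPase activity and contaminating ADP also consume NADH. Use only the linear portion after any lag.

2. Fit the individual rates with weights of 1/(predicted rate)², which suits scatter proportional to rate. Avoid weights from triplicate SDs, which are too noisy. If the weighted residuals are now widest at low rates, try 1/(predicted rate).

3. Average the three log Km values and calculate the 95% interval as the mean ± 4.30 × SD/√3. Back-transform to get a geometric mean and asymmetric interval. With only two degrees of freedom it may be wide, and another two days would cut the multiplier to 2.78.

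4. Report Vmax or kcat as mean ± SD across days. A 25% shift with a steady Km usually reflects the amount of active enzyme, so use single-use aliquots and run a reference reaction each day.

A global fit with a shared Km and a separate Vmax per day is a good cross-check and gives tidy curves, but its interval assumes Km doesn't vary between days. A mixed-effects model is better once you have five or six days or more.

Check that 500 µM is at least about five times Km, or extend the range with Mg²⁺ in excess. Unless the peptide is saturating, call Km apparent and give the peptide concentration. If your traces accelerate, preincubate Src with MgATP so autophosphorylation finishes first.

For the methods, you could write: "Three independent experiments, each in technical triplicate, were fitted separately with relative weighting. Km is the geometric mean with its 95% confidence interval." Show the three individual estimates too.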